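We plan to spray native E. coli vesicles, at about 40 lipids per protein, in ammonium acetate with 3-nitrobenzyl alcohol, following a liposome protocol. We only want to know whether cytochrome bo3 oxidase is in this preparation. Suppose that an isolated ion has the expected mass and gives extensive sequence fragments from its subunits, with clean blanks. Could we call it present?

You're transferring a recipe between samples of unlike composition, which can cost signal if the new one is less stable. Crowded native vesicles tend to aggregate, and probably need gentler supercharging than lipid-rich liposomes. That is why 5% plain glycerol, which charges mildly and prolongs the spray, suits long surveys of them.

You may indeed see fewer species or get a shorter run. But those losses can only hide proteins. They cannot create matching sequence fragments, and your supposed result already contains the evidence you need.

So yes. Assign the fragments at your normal mass tolerance, and report the oxidase as present. That identification needs no change of additive and no repeat run.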